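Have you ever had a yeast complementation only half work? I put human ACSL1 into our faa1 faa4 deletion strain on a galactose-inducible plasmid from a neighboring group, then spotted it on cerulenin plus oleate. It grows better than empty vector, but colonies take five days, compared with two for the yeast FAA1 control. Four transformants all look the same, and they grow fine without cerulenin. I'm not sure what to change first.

Partial rescue is common with a human enzyme in yeast, and four matching transformants that beat empty vector suggest yours is working. I would change the induction first, because cerulenin can stop cells before they have made enough ACSL1.

1. Grow the cells in selective medium with 2% raffinose, add 2% galactose for four to six hours, then spot onto galactose plates without glucose. Check whether the FAA1 control uses the same promoter and carbon source, since galactose alone slows growth.
2. If that changes little, blot induced cells and sequence the borrowed plasmid. Low protein would favor a 2-micron vector or codon optimization. With a strong band, try removing any tag or growing at 25 °C to help folding. Look especially for a C-terminal tag, which can leave a mammalian ACSL only partly active. It may not matter in your strain, so check by spotting a version with the native stop codon alongside. Normal growth without cerulenin argues against toxicity only if those plates contained galactose.
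3. Compare oleate with palmitate and a mixture, starting around 100 µM each in 0.5% Brij 58. Cerulenin also cuts off saturated fatty acids, so oleate alone can be limiting.

One set of tenfold dilutions, with and without preinduction on those plates, tests the first and third possibilities together. Include both controls and keep cerulenin constant.

If growth stays slow, measure oleoyl-CoA synthesis in lysates against empty vector. Good activity would suggest that ACSL1 couples less well to yeast fatty acid uptake, and five-day rescue is still a usable readout.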